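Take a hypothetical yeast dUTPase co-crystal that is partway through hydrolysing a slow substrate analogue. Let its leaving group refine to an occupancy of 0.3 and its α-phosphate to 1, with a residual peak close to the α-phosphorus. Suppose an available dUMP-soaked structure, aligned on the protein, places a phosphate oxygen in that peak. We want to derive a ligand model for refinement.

A product reference needs replacing when it fails to represent product in the reacting crystal. That concern arises with Mason-Pfizer monkey virus dUTPase and α,β-imido-dUTP, where the soaked pose misses the residual peak and the pose from fully aged co-crystals matches it. Here the soaked structure already supplies the required oxygen, so the ordinary derivation applies.

Each site contributes to the map in proportion to how often it holds each ligand. Call the substrate fraction s and the product fraction p. The α-phosphate belongs to both, giving s + p = 1. The leaving group reports substrate alone, giving s = 0.3. Hence p = 0.7.

It follows that the product oxygen should appear at about seven tenths of full weight, in the position of the residual peak. The same two ligands therefore explain both the peak and the weak leaving group, with no need for a pentacovalent species or another crystal.

Import dUMP from the existing soak at occupancy 0.7, retain the analogue at 0.3, and refine them as alternatives.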